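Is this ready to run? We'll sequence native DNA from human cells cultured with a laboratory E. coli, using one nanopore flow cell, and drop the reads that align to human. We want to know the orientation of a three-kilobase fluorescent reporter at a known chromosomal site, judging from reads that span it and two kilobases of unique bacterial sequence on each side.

Nanopore base errors are the familiar concern, but scattered miscalls cannot reverse a three-kilobase insert.

Your filter does leave a catch-all category, and these mislead when their entire contents are attributed to one source. Human repeats may well survive it. If you converted all the survivors into bacterial depth, you would overestimate it, and if you assembled them, you might get knotted contigs and plasmids that don't exist.

Your answer, however, comes only from reads containing the reporter between its two bacterial flanks. A human repeat cannot meet that condition, however many are in the file, and so cannot vote for either orientation.

Go ahead as planned. Align the remaining reads to both possible arrangements of the locus, and report the one that the spanning reads support.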